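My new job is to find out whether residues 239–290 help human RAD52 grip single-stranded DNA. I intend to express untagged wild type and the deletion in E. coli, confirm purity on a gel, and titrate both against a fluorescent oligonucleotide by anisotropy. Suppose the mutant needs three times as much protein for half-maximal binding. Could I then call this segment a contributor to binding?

I would first need to know what is in each tube. RAD52 can form both open and closed rings, and my gel would show the same band for either. In one lab's hands, the closed form binds around tenfold more weakly, and this very deletion makes more of it. A changed mixture could therefore give me a threefold shift even if the mutant's open rings were normal.

Labs disagree, with some preparations showing closed rings alone, so I must look at both of mine. I'll run high-resolution cation exchange from 0.2 to 0.6 M NaCl in 25 mM HEPES pH 7.0 plus reductant, and assign peaks by electron microscopy class averages. Open rings come off first. Given two peaks, I'll pause the gradient at the first for five column volumes, continue, and gel-filter the pools separately.

Then I'll titrate each pool, counting a nominal ten subunits per open ring and eleven per closed ring. I'll report the proportions, and credit these residues with a binding role only if the defect survives a comparison of matching forms, ideally open against open.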